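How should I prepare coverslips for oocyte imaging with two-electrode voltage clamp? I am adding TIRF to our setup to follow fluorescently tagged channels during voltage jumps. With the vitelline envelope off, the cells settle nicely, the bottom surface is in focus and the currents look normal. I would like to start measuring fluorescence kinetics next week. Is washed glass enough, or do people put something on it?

The usual first move is to block with BSA so that the cell sticks less. That adds just a few nanometres, though, and what you need is room for current to flow underneath. Membrane that close to glass can take around ten milliseconds to charge. Your currents look fine because most of the cell faces the bath, while the part you image lags and never reaches the command during brief jumps.

Charging time varies inversely with the gap, so rest the cell on a saline-soaked polymer cushion that still fits inside the evanescent field, about 100 nm deep. Use polyethylenimine with a molecular weight near 750,000. Yes, it is positively charged like polylysine, but it works as a spacer here.

Dissolve it at about 8.6 mg/mL in recording saline and leave it on thoroughly cleaned glass for 30 minutes. Wash repeatedly with saline, and add the peeled oocyte to the filled chamber.

I can't promise that it is the best coating or gives submillisecond control. Compare di-8-ANEPPS signals from the bottom membrane with and without it, and look for charging several times quicker than anything you plan to fit.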